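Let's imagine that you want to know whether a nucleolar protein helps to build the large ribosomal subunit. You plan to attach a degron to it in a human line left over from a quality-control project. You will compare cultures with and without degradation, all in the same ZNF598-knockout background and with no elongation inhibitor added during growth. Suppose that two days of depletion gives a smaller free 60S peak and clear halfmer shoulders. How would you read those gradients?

You would read them in the usual way, as a sign that large subunits are in short supply. Some of you will remember that halfmers can persist without ZNF598 when human cells are given anisomycin to cause collisions. That matters when you are trying to decide whether ZNF598 has been inhibited. But look at our comparison. Nobody has induced collisions with a drug, and ZNF598 is missing from both sides, so its activity cannot be what differs.

What does a halfmer tell you? It tells you that an mRNA carries a 40S without a partner. When 60S production falls behind, small subunits wait longer for partners, and the shoulders grow. The smaller free 60S peak points the same way.

So load equal absorbance units, integrate the shoulders relative to their parent peaks, and calculate the free 60S to 40S ratio. Repeat with independent cultures, and include untagged cells given the degradation trigger. If only the depleted cells gain halfmers and lose free 60S, conclude that the protein is needed for normal 60S supply, and examine pre-rRNA processing next.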